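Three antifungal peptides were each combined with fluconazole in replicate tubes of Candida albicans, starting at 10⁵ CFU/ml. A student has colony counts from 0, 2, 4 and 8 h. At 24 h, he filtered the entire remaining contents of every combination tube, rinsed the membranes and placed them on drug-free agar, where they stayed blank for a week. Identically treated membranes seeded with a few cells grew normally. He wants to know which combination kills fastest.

Think of the count as the sum of two populations. One dies under treatment, and the other survives and may later grow. This gives N(t) = A × 10^(−kt) + S × 10^(gt), where A and S are their starting sizes, k is the kill rate and g is the survivors' growth rate.

When S is small, early samples reveal only k, although the second term may eventually dominate. That is why fluconazole partners normally need ranking by viable counts at 72 h. A combination such as fluconazole plus cyclosporin A can produce a steep fall and still recover. A blank plate from a 100 µl sample would not exclude this, because most of the culture goes unexamined.

This student, however, plated everything that remained, and the seeded membranes show that drug carryover did not prevent recovery. His tubes held no culturable survivors, so the second term drops out, leaving log₁₀N(t) = log₁₀A − kt.

He should fit log₁₀ CFU against time over the straight, countable part of each curve and rank by k, with uncertainty from the replicates. The answer applies to these doses and this inoculum.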